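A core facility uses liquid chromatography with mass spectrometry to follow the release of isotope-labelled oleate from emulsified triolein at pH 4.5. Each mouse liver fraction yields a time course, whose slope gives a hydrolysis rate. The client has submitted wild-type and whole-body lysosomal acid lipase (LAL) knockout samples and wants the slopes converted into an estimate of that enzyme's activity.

Oleate looks identical whichever enzyme releases it. Hence wild-type rate = aL + R, where L is full LAL activity, a is fractional activation and R covers other lipases. Knockout rate = R′, making the gap aL + R − R′. Phosphatidylcholine alone keeps a low, so extra background in knockouts can erase the gap. Raise a with negative charge by emulsifying in 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). Then cancel background within each sample: vehicle slope minus slope with 20 µM Lalistat 2 approximates aL. Phosphatidylcholine alone suits studying R′.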